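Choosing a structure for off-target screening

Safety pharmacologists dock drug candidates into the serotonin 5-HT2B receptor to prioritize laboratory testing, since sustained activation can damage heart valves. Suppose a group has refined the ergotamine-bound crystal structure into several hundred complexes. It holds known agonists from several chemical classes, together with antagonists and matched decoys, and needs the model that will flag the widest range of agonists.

It is tempting to trust whichever model best reproduces ergotamine's position. However, pose accuracy describes one complex, whereas screening depends on how the vacant site receives many molecules. Near-native refinement may favor ergolines at the expense of other classes. An inverted pose, or one without the conserved salt bridge, may leave a more suitable site.

Candidates are therefore chosen for diversity. About 25 complexes with good combined docking and protein-quality scores are converted into interaction fingerprints, which are bit strings recording contact types at each residue. These are clustered by Jaccard distance, one minus the ratio of shared contacts to contacts present in either, beginning at a threshold of 0.6. Every cluster supplies its best scorer, and singletons count.

The representatives and the crystal are then benchmarked on the known compounds. For each class, enrichment is the fraction recovered divided by the fraction of the library selected. The structure with the best coverage is adopted after confirmation on unused agonists. The evidence for this practice spans few receptors, so that check matters. Without enough known actives, fingerprints cannot name a winner.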